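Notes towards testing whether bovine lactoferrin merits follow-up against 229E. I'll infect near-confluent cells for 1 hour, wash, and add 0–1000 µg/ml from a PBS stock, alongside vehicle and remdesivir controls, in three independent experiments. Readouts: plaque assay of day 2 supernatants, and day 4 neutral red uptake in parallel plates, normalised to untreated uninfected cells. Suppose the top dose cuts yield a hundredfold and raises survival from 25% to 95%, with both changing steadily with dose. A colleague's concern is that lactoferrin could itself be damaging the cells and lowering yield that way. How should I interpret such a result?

My colleague's mechanism is reasonable, since damaged cells make less virus, so I ask what it predicts. Toxicity severe enough to cut yield by 99% should leave cells in poor condition by day 4. Instead, infected cells at the top dose reach 95% of the signal from untreated, uninfected cells, and their survival improves as yield falls. Near-confluent monolayers could conceal mild growth inhibition, but I can't see that plausibly accounting for a hundredfold drop.

Can I trust the dye with this material, though? Neutral red testing was largely developed around small, soluble compounds, and it assumes that the test substance neither traps the dye nor greatly alters its accumulation in lysosomes. Lactoferrin is a large protein that cells can endocytose, so some shift in uptake is conceivable. However, it is soluble at these doses, and free protein is washed away before dye extraction. To fake the rescue, it would have to make the surviving quarter of the cells hold nearly four times as much dye each. That is unlikely, and it wouldn't explain the plaque counts.

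The yield assay also assumes that the inhibitor is diluted out before titration. Lactoferrin can block attachment, so carryover might matter in barely diluted supernatant. At a thousandfold dilution, though, at most 1 µg/ml remains, which is very unlikely to suppress 99% of plaques. Nor could carryover explain the protection in the parallel plates.

I would therefore read this as real, dose-dependent antiviral activity in culture that merits follow-up, with cell damage an implausible explanation. Because treatment begins after adsorption but spans several replication cycles, it could reflect blocked entry during subsequent spread as well as an intracellular effect. I would next run a time-of-addition experiment, including uninfected, treated cells to put a number on selectivity.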